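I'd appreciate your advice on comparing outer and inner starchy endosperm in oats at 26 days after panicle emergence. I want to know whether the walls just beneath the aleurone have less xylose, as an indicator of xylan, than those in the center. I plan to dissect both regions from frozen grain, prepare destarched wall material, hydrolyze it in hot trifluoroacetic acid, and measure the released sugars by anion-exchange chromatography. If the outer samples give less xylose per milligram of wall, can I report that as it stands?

Your hot acid step breaks the xylan into free sugars before anything is measured, and that makes the ordinary interpretation sound.

The outer region can give a false negative when it is examined with an antibody. On resin sections of oat at your stage, LM11, which must reach an intact xylan backbone, scarcely marks the first three to four layers inside the aleurone after arabinofuranosidase digestion. It marks them strongly once the sections have had NaOH. Whether acetyl groups or contacts with other polysaccharides are responsible is still undecided, but your assay escapes both. Hydrolysis removes acetyl esters and takes the matrix polymers apart, and the column needs no antibody binding site.

You therefore have no reason to add an alkali soak. Process both regions together under your usual hydrolysis conditions, with your normal sugar standards and independent grain samples. Divide the xylose recovered by the dry mass of wall hydrolyzed, and compare the regions. If the outer samples are consistently lower, report that their walls yield less xylose.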